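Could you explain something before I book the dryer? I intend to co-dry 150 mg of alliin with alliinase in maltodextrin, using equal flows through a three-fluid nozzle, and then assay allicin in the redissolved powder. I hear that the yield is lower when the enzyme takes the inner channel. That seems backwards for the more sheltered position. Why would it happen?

The yield does fall, by over a fifth, because usable alliin is missing. Fresh enzyme therefore cannot restore it.

How it disappears is unproven. Small alliin molecules may diffuse into the wet core and react there, making allicin that is lost during drying, whereas bulky enzyme fed outside may stay in the surface that dries first. Alternatively, outer-fed alliin could be lost without any enzyme reaction.

Either way, send your 150 mg of alliin through the inner channel and 15 mg of alliinase through the outer, each at 2.5 mL/min.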